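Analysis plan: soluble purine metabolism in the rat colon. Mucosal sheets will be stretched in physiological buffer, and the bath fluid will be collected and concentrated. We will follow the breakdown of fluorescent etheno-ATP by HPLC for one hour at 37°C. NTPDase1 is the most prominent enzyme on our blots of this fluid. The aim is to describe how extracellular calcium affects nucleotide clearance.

Each hydrolysis step will have its own endpoint, because NTPDase1's acceptance of either Ca²⁺ or Mg²⁺ may not predict a mixture's behavior. Among enzymes released from bladder lamina propria, EGTA with magnesium accelerates ATP breakdown while blocking ADP breakdown, so ADP accumulates.

We will therefore incubate 2 µM etheno-ATP and etheno-ADP separately, comparing normal buffer with calcium-free buffer containing 1.2 mM Mg²⁺ and 5 mM EGTA. Remaining substrate, as a percentage of total etheno-purines, will be compared across whole time courses. Findings differ between laboratories, so two-sided tests will establish each direction in colon.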